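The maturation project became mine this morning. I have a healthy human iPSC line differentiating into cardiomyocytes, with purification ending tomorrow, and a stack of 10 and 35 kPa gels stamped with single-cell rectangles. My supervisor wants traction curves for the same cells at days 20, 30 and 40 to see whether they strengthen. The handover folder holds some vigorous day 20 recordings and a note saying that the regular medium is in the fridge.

Those early recordings cannot choose my medium. Glucose boosts size and force at first, but tends to bring weakening and earlier death, particularly at 35 kPa.

I will simply leave the cells in their purification recipe, which is glucose-free RPMI 1640, glutamine, B27 with insulin, and 4 mM sodium DL-lactate. They need no glucose recovery. I will replate in it and refresh it on alternate days through day 40.

Not every lab sees this benefit, so I will carry glucose-fed sister gels of each stiffness to the end, comparing survival and each cell's force change.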